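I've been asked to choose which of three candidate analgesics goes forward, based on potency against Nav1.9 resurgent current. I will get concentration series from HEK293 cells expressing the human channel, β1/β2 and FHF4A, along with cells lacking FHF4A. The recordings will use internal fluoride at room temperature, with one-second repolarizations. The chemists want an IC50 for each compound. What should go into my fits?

My ranking depends on which current I put on the vertical axis. These cells give a fast resurgent hump that needs the A-type FHF, followed by a sustained current that doesn't. If I take the maximum after the tail, I may be fitting inhibition of the sustained one. A compound that removed only the hump could then look inactive.

I'll correct for linear leak using voltages where the channels are shut, and compare normalized traces with the FHF-free cells around −85 mV to locate the hump. My search will run from 4 ms to just before the slow current appears. I'll express that maximum relative to the peak transient at −30 mV, keeping raw amplitudes too in case a compound blocks the transient. Starting at 4 ms is a practical compromise that can lose the very top of the hump.

I won't deduct the late current. It builds after the hump, so deducting it would make resurgence too small and could distort the curves. I'll rank on the early measurement and give the chemists separate curves for current after 990 ms.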